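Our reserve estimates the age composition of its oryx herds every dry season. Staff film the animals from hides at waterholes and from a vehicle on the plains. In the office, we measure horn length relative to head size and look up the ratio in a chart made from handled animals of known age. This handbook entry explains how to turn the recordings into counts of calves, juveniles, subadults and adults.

Most people would pause at a good profile and measure it. However, a horn leaning toward or away from the camera can look entirely normal while appearing too short. Its apparent length is its true length times the cosine of the lean, so 25 degrees removes about 9%, and animals just above a boundary fall into a younger class.

1. Select animals randomly from all parts of the herd. Young animals may cluster, so the nearest group can mislead.

2. Keep about 40 seconds of video before and after the selection frame. You need to see the head turn to judge its angle.

3. Compare many frames for every animal, including those whose first view seems perfect. Choose the frame with the horn most nearly perpendicular to the line of sight and the head landmarks clearly shown. Spend most of your time here, because careful measuring cannot restore length lost to a poor angle.

4. Divide horn length by the head dimension specified in the oryx chart, using the same frame for both. Thresholds apply only to the species, sex and dimension for which they were made.

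5. Give unmeasurable animals a broad class from body size where possible. Discarding them can remove a disproportionate share of calves, whose horns are hard to see.

6. Score a random subset twice, using the first acceptable frame and the best frame. For each starting class, report the fraction changed and the mean signed change, with an interval from bootstrapping animals. Merge unstable classes. Geometry predicts the direction of the error, but its size in oryx needs this check.

7. If only single pictures exist, emphasize broad classes and state that ages are likely underestimated. An apparent surplus of subadults may include adults.

Even ideal views leave some uncertainty, because horn growth varies among animals of the same age.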